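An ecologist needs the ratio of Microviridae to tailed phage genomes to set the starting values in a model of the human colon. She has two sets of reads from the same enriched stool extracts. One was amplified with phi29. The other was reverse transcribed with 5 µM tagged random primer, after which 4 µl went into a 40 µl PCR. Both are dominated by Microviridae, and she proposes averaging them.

No cleanup separates reverse transcription from PCR, so up to 5 × 4 / 40 = 0.5 µM tagged primer carries over. Reverse transcriptase can copy single-stranded DNA, attaching one tag, and this leftover primer can attach the other. Closed double-stranded genomes largely miss the first step. This route, SISPA, may thus favor Microviridae as phi29 does.

Let T be the true ratio of Microviridae to tailed phage genomes, and let b be a workflow's relative recovery of the two groups. After adjusting reads for genome length, the observed ratio is R = bT.

The two workflows give R₁ = b₁T and R₂ = b₂T. Dividing gives R₁/R₂ = b₁/b₂, and T cancels. Agreement therefore shows only that the biases are similar, and averaging preserves them.

To estimate b, add known single- and double-stranded standards resembling these genomes before amplification, and divide their length-adjusted read ratio by their input copy ratio. Give the model T = R/b. The mechanism is unproven and findings differ among labs, so check the estimate by quantitative PCR of the main phages in unamplified extract.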